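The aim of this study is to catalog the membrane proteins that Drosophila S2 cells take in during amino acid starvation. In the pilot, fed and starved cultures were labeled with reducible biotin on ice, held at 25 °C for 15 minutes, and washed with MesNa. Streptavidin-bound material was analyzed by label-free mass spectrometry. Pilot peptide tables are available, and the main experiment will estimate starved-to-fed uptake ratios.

The pilot lacks a stripped sample that never left the ice. Without one, slowly internalized proteins cannot be told from surface proteins that escaped reduction, and raw ratios may reflect either.

We will add this control for both diets. Fixed, permeabilized cells will be stained with fluorescent streptavidin, with unstripped cells defining the total. The control gives the residual fraction r, and warmed, stripped cells minus the control give uptake f. Expected contamination equals r(1 − f)/[f + r(1 − f)].

Should that share be large enough to alter our calls, intact cells will receive 25–50 µg/mL free streptavidin for 30 cold minutes after stripping and quenching. Five washes will precede lysis so that internal biotin remains available for capture. Stripping performance is inconsistent across laboratories, and masking may not transfer to fly cells. We will therefore require blocked controls to match unlabeled cells, with intracellular staining preserved in warmed samples.

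Peak areas from identically handled controls will be subtracted peptide by peptide before ratios are formed. We will flag proteins near background and measure surface pools, since greater abundance can resemble faster uptake.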